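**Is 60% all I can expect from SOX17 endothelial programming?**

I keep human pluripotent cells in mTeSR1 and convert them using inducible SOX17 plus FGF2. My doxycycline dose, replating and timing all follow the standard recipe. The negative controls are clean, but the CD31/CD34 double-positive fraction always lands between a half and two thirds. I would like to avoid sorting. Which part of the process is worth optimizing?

**Best answer**

Work on the weeks before induction. Cells maintained in albumin-containing mTeSR1 can convert less completely than cells adapted to albumin-free E8, and the difference may be around 30 percentage points. Tuning only the induction leaves that starting condition untouched, and FGF2 adds little beyond 25 ng/mL.

Move some of your stock into E8 and passage it several times. Try three passages, as nobody has established a minimum. Keep the rest in mTeSR1 for comparison.

Then treat both identically. Use Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline for at least four to five days. Replate at lower density on day 2, and give 25–50 ng/mL FGF2 from then until harvest. Stain both cultures for CD31, CD34 and VE-cadherin on the same days between days 5 and 8.

That comparison matters because the evidence covers only one embryonic line, and albumin has not been shown to be the cause. If E8 wins for your line, bank the adapted cells and start future runs from them.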